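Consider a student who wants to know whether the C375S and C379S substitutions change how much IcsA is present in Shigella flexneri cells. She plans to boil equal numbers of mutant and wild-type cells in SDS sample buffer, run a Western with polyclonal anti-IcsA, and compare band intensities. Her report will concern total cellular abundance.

These substitutions cause trouble when staining of fixed, intact cells is used to judge export, because a polyclonal antibody can miss the mutant protein even though it is on the surface. This student, however, is measuring abundance in denatured lysates, where that same antibody detects the mutants normally. She makes no claim about location, so protease treatment and surface tags would add nothing. She should run the Western as planned, keep the signals within the linear range, normalize to a loading control, and report each mutant relative to wild type.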